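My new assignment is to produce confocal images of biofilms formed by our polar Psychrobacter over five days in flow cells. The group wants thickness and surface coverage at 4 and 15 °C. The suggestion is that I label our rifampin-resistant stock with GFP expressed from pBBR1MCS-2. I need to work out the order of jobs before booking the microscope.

There will be nothing green to image unless the plasmid establishes, and I can't take that from the words "broad host range". In some Psychrobacter strains pBBR1MCS-2 doesn't establish, although the support for that is no stronger than anecdote. It works in D2, and the picture changes between labs. The replicon probably doesn't function in certain hosts, but transfer, restriction or selection could also be responsible. What matters most is testing our own stock before I clone GFP.

First, I'll ask whether any vector already works in this isolate, and use it if so. If not, I'll see whether pPS-BR is easy to get. It is pBBR1MCS-2 plus a 1.8-kb replication region from the Psychrobacter plasmid pP32BP2. If I'd have to construct it, I'll try the plain vector alone first.

Second, I'll set aside about six days for triparental mating with the empty vectors side by side, on LB at 22 °C. The recipient needs one day to grow, mating with donor and helper takes two, and selection takes three. My plates will contain 20 µg/ml kanamycin and 50 µg/ml rifampin, and I'll run no-donor and no-recipient controls.

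Third, I'll accept a vector only if those controls grow nothing and I can get it back out of colonies I've confirmed as Psychrobacter.

Fourth, I'll grow carriers without antibiotic, plate them nonselectively, and replica plate onto kanamycin. Cells that shed the plasmid would go dark and make me underestimate coverage. With the related shuttle pPS-NR, I'd expect very roughly half to lose it over 30 unselected generations, depending on strain. I have no grounds to assume pPS-BR does better, so kanamycin goes in the flow medium.

If neither vector establishes, I'll verify transfer into a permissive host and examine selection and restriction before picking another replicon. Otherwise GFP goes into pBBR1MCS-2 if that works, or pPS-BR if only that works. I'll book the microscope once a digest shows the insert is intact.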